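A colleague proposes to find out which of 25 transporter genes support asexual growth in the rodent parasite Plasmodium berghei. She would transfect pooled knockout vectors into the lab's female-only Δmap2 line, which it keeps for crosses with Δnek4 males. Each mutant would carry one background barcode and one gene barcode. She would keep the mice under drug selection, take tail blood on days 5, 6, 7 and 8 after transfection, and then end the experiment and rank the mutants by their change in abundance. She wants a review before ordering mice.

The choice of Δmap2 deserves a moment's thought, because there is a setting in which it gives trouble. When P. berghei pools made in this line are crossed to Δnek4 males in Anopheles coluzzii, the background barcode drops below the expected half of all reads and varies widely in oocysts and salivary gland sporozoites. Blood samples give no warning of this. For a screen of those mosquito stages, I would ask for Δhap2 as the female donor and a small pilot feed.

Her experiment, however, ends with the blood sample on day 8. No parasite enters a mosquito, and every measurement falls within days 5–8, when both the Δmap2 and Δhap2 barcodes hold near 50% of reads. Whatever causes the later drop, it appears at stages she will never sample. Rebuilding the pool in another background would cost time and animals without improving her answer.

I approve the plan as written. She should order the mice, use the Δmap2 stock and rank the transporter mutants from the four blood samples.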